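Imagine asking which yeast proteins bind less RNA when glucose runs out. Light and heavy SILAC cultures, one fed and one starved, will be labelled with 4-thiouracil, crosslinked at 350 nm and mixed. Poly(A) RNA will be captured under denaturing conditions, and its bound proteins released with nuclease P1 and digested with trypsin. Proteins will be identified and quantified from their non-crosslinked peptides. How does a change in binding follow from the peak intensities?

A hasty result would mistake a fall in protein abundance for a loss of binding. Captured signal is proportional to the amount of a protein multiplied by the fraction recovered on RNA. Heavy and light versions of a peptide ionise alike, so their ratio cancels the instrument response but retains both biological factors. Measuring the mixed input removes abundance:

log₂ change in RNA association = log₂(starved/fed in eluate) − log₂(starved/fed in input).

Does the nucleotide left by P1 enter this expression? Its mass matters when crosslinked peptides themselves are sought after P1 digestion and TiO₂ enrichment. In that work, the two-phosphate +385.9916 Da adduct outnumbers the expected +306.0253 Da form, and both should be searched. Here every intensity comes from a peptide with no nucleotide attached, so neither mass affects any term.

Run the normal SILAC search at a 1% false discovery rate, take the median peptide ratio for each protein, and exclude background binders using an unirradiated control. Then apply the input correction and report changes that hold across label-swapped replicates, with no RNA adducts added to the search.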